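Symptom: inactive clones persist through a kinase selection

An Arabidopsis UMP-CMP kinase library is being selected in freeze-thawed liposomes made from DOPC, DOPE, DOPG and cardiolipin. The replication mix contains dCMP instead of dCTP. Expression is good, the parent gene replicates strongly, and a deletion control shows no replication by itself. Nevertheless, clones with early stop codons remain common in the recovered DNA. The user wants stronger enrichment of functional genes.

The usual first response is to dilute the DNA further. That helps when different templates share a liposome, but it cannot stop product from traveling between liposomes. Even charged nucleotides may escape a membrane that supports expression perfectly well, allowing broken genes to replicate on their neighbors' output.

1. Tighten the bilayer with 30 mol% cholesterol. For 10 mg of lipid, combine 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol. Prepare the old formulation too.

2. For each membrane, encapsulate the parent and deletion templates in different tubes. This separation is essential, because premixed DNA would leave you unable to distinguish shared compartments from shared product.

3. After the last thaw, set up parent alone, deletion alone and a 1:1 blend. Incubate replicates with DNase outside the liposomes.

4. Quantify each template before and after incubation by specific qPCR. Amplification is A = E^(Ct_start − Ct_end), where E is 2 for perfect doubling per cycle. A deletion template that amplifies more in the blend than alone indicates cross-feeding.

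5. Calculate A_parent/A_deletion in the blend. Adopt the membrane that maximizes it while leaving enough parent DNA to recover. If cross-feeding stays high, try diluting or sequestering the escaped product and repeat the test.

6. Now encapsulate premixed templates. If enrichment falls, co-encapsulation is the likely reason, and this is the time to lower the DNA concentration.

7. Return to the library and allow several rounds, each of which multiplies the functional-to-broken ratio by about the enrichment factor.

Expect cholesterol to reduce cross-feeding without abolishing it. Support for this recipe is limited to a different kinase at one cholesterol level, and leakage is inferred from replication rather than directly observed. Let your own blend decide whether the change is worthwhile.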